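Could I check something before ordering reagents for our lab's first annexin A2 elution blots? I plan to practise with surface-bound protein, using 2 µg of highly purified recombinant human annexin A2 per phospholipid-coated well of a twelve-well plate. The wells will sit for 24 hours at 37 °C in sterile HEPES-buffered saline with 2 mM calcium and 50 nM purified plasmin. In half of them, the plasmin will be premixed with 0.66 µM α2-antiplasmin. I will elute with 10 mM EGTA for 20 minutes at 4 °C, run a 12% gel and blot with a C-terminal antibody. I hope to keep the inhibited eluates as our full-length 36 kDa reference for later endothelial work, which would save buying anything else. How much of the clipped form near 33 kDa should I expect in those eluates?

Plasmin can clip annexin A2, and removal of the exposed N-terminal tail would leave a core that still binds phospholipid in calcium, elutes with EGTA and reacts with your C-terminal antibody. You would therefore see the clipped form if it were made. The question is whether any active protease remains in the inhibited wells.

Too little inhibitor is unlikely, because you have 660 nM against 50 nM, and 660/50 is about a 13-fold excess. α2-antiplasmin inhibits free plasmin extremely quickly, one to one, so even a partly inactive preparation should suffice. Plasmin bound to a surface or protein partner can be partly shielded, but premixing traps it before it meets the annexin or lipid.

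The 24 hours at 37 °C could matter if inhibition were readily reversible. However, this serpin forms a very stable covalent complex, and the spare inhibitor should catch any trace of enzyme released, even if it loses some activity overnight. There is also no plasminogen supply from which to generate more.

Could something else do the cutting? With endothelial cells, proteases that antiplasmin does not block would be a real possibility. Your wells contain only purified proteins and lipid in sterile buffer, so there is no evident source of them. Calcium does not make annexin A2 cleave itself, and a brief, cold EGTA elution simply releases it from the lipid. Any fragment already in the stock would carry through, but that should be minor in a highly purified preparation.

You should expect little or no 33 kDa form, with essentially all the eluted annexin running at its full length of about 36 kDa, or slightly higher if it carries a tag. I am quite confident of that, although a heavily exposed blot might show a faint lower band. Go ahead with the order as planned and keep the inhibited eluates as your reference.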